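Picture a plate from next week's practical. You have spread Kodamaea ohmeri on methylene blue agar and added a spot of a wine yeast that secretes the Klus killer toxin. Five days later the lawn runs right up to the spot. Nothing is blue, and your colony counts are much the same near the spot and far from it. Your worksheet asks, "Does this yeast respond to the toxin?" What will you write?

So far, you can write only "no killing detected; morphology not assessed." You have asked three times whether the cells die or stop growing. Yet this yeast can survive and later build a white halo full of elongated cells.

So put the plate back. We don't know the timing well, so follow a known halo-forming pair, or try looking every other day for two weeks, which is an untested schedule. Run plates with the cured producer too, after confirming that it has lost both its satellite RNA and its killing ability.

Then use the microscope, ring or no ring. Sample beside the producer, beside the cured spot and far away. Fix your definition of elongated, and count elongated cells per normal cell across about ten independent replicates. Recheck survival separately.

Why the cured spot? Nitrogen starvation stretches cells too, so you may blame the toxin only if that spot has no halo. Our knowledge rests on very few strains, so test yours. "No response detected" requires late readings, working controls, and no inhibition, death or shape change.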